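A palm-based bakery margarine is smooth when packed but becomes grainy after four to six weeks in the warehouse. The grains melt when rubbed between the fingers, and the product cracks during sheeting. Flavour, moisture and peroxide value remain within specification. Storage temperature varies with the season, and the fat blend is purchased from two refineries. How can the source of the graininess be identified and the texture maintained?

The likeliest cause is temperature cycling, which lets palm's POP triglycerides separate and grow into coarse beta crystals. Differences between refineries come next, followed by inadequate chilling or working. Melting between the fingers confirms that the grains are fat.

1. Match affected batches to refinery, oil lot, season and line records, and put temperature loggers in the pallets.
2. Make margarine from each refinery's fat under identical settings. Hold half at a steady 18 °C and cycle half between 15 and 25 °C daily. Check weekly by polarised microscopy and sheeting.
3. If only cycled samples turn grainy, keep storage at 15 to 18 °C, away from doors and the roof.
4. If one refinery's fat fails sooner, compare solid fat content at 10 to 40 °C, triglyceride profile and diglycerides, then base the specification on the better fat. Matching slip points can hide quite different blends.
5. If both fail at steady temperature, review the process. Melt fat and rework fully at about 60 °C, check scraper blades, and trial stronger chilling followed by two to three days of tempering near 20 °C.

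If graininess persists or storage cannot be controlled, trial 0.3 to 0.5% sorbitan tristearate, where permitted, or replace 20 to 30% of the blend with interesterified palm and palm kernel fat. Recheck sheeting after eight weeks.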